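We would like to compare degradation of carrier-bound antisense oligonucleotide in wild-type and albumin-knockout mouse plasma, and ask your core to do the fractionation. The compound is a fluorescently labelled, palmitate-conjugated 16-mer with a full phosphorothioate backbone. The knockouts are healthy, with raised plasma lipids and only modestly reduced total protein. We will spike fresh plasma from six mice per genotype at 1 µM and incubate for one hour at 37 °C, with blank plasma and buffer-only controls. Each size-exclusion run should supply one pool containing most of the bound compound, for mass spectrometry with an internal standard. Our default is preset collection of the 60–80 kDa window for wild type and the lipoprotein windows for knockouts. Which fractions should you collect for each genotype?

Let's start with wild type. Albumin is at roughly 400–500 µM and binds palmitate well, so it is in several-hundred-fold excess over your compound. Adding a 6 kDa oligonucleotide should leave the complex near the albumin peak, although its charge and shape could bring it out a little early. The 60–80 kDa window is a reasonable expectation there.

For the knockout, the assumption is that removing albumin sends the compound to lipoproteins. Raised lipids make that plausible, but how many particles are we talking about? HDL might be around 10–30 µM, and the larger lipoproteins far less. That is enough to hold 1 µM of compound, so capacity is fine, but what else is competing?

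Albumin normally makes up about half of plasma protein, and your total is only modestly reduced, so other proteins must have made up much of the loss. That leaves tens of grams per litre, or hundreds of micromolar, including plenty of proteins close to albumin in size. And palmitate isn't the only part that binds. A full phosphorothioate backbone sticks to many plasma proteins by itself. Even one with moderate affinity, present at tens of micromolar, could take much of your dose. So the knockout compound could be on lipoproteins, still near 60–80 kDa on different carriers, or spread across both. Abundance alone can't tell us which.

Would a wrong window matter? Yes, because you would be comparing most of the wild-type material with a selected minority in the knockout. Shortened metabolites may also bind differently from the parent, so that selection could look like a change in degradation. An internal standard added to the pool can't correct for what we never collected, and neither the blank nor the buffer control locates the bound material.

The fluorescent label can locate it, though, with blank plasma showing the background and the buffer run marking free compound. So I wouldn't preset either window. We should first run one spiked sample per genotype, collect across the whole elution, and measure fluorescence and overall recovery. Then we will pool whichever fractions contain most of the bound signal in each genotype, using one broad pool if the knockout signal is split.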